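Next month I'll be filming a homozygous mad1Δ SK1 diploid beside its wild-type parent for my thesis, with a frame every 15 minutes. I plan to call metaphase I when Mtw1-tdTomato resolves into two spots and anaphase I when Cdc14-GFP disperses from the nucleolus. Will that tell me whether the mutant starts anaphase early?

Not by itself. In SK1 meiosis I, mad1Δ often releases Cdc14 before the kinetochores split, so release doesn't prove anaphase has begun. Plot release time minus splitting time per cell, where negatives expose this. Time reclustering to splitting separately, since mad1Δ is slow there, and include mad3Δ, which shows neither effect.

Bulk Rec8 loss marks anaphase I in mad2Δ but is unvalidated in mad1Δ. In wild-type and mutant Rec8-GFP sister strains, check that loss follows splitting and matches poleward kinetochore separation. If it does, score anaphase by Rec8.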